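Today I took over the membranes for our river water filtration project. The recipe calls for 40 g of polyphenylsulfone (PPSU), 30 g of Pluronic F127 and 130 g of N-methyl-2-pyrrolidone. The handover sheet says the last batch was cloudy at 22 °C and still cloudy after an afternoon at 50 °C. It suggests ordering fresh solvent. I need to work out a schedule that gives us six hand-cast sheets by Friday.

A quick verdict of wet solvent or a bad recipe would have me discarding usable material. These masses give 20 wt.% PPSU and 15 wt.% F127, whereas only about 10 wt.% F127 is miscible at that PPSU level at 25 °C. Heating makes matters worse, and the mixture has two phases from 20 °C right up to the solvent's boiling point. That afternoon at 50 °C could never have cleared it.

What I need is a spell in the freezer followed by a return to room temperature only. Separation is slow to begin again, which gives me time to cast. All the heating therefore has to come first.

1. On Monday I'll dissolve the polymers at 120 °C in the hood, stirring hard for about 5 hours.
2. I'll degas in the closed flask at 60 °C for about 12 hours and let it cool. I expect it to be cloudy, and I'll gently stir any layers together.
3. On Tuesday I'll seal it and put it at about −16 °C overnight. If it sets to a gel, I'll keep it. The required hold isn't known, so I'll also chill small vials for different times.
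4. On Wednesday I'll give it a few hours to reach 20–25 °C by itself, still sealed so that water cannot condense inside.
5. I'll look for transparency and smooth flow, without layers or lumps. If it is hazy, it goes back for longer before I change the recipe.
6. I'll cast without delay, with plate and blade at room temperature, and immerse the films in water. I mustn't warm the solution to thin it or shift bubbles, since it is only metastable.

The evidence behind this is thin, and our polymer grades may behave differently. I'll check sealed portions above and below room temperature, including after a cold cycle, and watch one cleared portion for clouding to learn my working time. Thursday stays free for a second attempt.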